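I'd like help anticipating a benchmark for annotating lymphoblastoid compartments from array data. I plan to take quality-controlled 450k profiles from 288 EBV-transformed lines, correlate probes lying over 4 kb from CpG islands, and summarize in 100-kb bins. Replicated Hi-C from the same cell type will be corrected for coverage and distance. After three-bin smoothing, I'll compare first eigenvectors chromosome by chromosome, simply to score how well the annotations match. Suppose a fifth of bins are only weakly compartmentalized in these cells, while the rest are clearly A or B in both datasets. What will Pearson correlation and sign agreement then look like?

Let's start with what each step does to the signal. EBV transformation alters methylation across large domains, but our Hi-C comes from the same transformed cell type, and coordinated variation in those domains is what the method uses. Excluding probes near islands enriches for that variation. Bisulfite conversion and probe chemistry can add correlated technical noise, and sparse probe coverage makes some bins unreliable. To spoil the comparison, though, these effects would have to displace compartments from the first eigenvector, which doesn't fit four fifths of bins being clearly A or B in both datasets.

We might also wonder whether both vectors simply follow GC content, which affects hybridisation and Hi-C recovery. Coverage correction removes much of the technical bias, while real compartments do differ in base composition. That would matter if we claimed information beyond sequence, but we are only scoring how well the annotations match.

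Then we have the weak bins, which the two scores treat differently. Their values lie near zero, so slight noise flips their signs, and each flip costs as much sign agreement as a gross error. Pearson correlation is dominated by the large values and barely notices. Smoothing over 300 kb reduces noise and blurs some boundaries, but preserves megabase compartments. For a rough model, we can put strong bins at plus or minus one and weak bins at zero, with independent noise of standard deviation 0.3 to 0.4. Shared variance is then 0.8 out of 0.89 to 0.96. If strong bins match and weak bins match half the time, sign agreement is 80% plus 10%.

Once we orient each chromosome's arbitrary eigenvector signs consistently, we should expect both scores to be high: a correlation of roughly 0.8 to 0.9 and sign agreement near 90%, with disagreements concentrated in weak bins and at boundaries.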